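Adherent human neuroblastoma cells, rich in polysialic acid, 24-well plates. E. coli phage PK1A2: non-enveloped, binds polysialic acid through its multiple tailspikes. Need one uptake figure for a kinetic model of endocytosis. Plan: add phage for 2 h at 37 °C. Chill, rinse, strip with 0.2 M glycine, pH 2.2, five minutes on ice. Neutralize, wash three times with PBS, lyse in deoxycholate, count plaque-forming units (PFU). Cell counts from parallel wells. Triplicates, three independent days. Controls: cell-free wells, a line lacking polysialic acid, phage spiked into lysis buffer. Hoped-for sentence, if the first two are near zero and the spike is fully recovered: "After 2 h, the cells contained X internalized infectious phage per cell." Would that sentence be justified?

Your sentence needs every plaque to come from a phage that was inside a cell, so it depends on what else could reach the lysate. Cell-free wells cover phage stuck to plastic. The line lacking polysialic acid covers nonspecific carryover on cells. The spike shows that deoxycholate spares infectivity, and your replication and parallel counts are adequate for a per-cell figure.

What remains is phage bound to polysialic acid on the outside of the neuroblastoma cells. The negative line never binds that population, so it would read near zero whether your strip worked perfectly or not at all. The same is true of the empty wells.

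Can the acid be trusted to deal with it? It would have to either detach or inactivate those particles. Low pH releases many single-site ligands, but a phage holding a dense polymer through several tailspikes must lose all its contacts together, and any loosened particles still present can rebind on neutralization. Nor can you assume that five cold minutes will kill a non-enveloped phage. It might, but nothing you describe establishes that. If surface phage outnumbered internal phage twenty to one, just 5% remaining attached and infectious would double your figure.

So the sentence would not yet be justified, even with all three controls behaving perfectly. You would have measured cell-associated infectious phage remaining after an acid wash.

Add one control on the same neuroblastoma cells. Bind phage for 2 h on ice, where endocytosis is essentially stopped, and process wells with and without the strip. The unstripped wells should confirm substantial binding, comparable to the load at 37 °C, and the stripped wells will show how much surface phage escapes the treatment. If that residue is small beside your 37 °C count, use the sentence, with X entering the model as the infectious pool remaining at 2 h, since phage may also be inactivated inside cells. If it is not, keep X out of the model until the strip passes that test.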